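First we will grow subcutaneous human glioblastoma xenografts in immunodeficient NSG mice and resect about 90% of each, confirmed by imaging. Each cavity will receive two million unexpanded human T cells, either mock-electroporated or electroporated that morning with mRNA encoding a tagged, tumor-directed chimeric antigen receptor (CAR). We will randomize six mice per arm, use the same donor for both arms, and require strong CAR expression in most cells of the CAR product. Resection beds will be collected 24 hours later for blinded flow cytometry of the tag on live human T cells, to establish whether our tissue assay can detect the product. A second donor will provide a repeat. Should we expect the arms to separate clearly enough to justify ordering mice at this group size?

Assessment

Two million cells placed in a resection cavity will not all come back. Some will leak out, some will die after electroporation, and more will be lost during tissue dissociation. Still, NSG mice lack the T, B and functional NK cells that would reject them, and a day allows limited dispersal. Recovering just 1% would give us 20,000 cells, and even 0.1% would give 2,000, enough to estimate a positive fraction within a couple of percentage points.

Those cells must still display the tag. Expression from mRNA is transient, but it usually lasts a few days, and unexpanded cells will hardly dilute it by division in 24 hours. Resting cells can be harder to transfect, although our requirement for strong expression in most of the product already covers that.

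The remaining tumor could trigger receptor internalization, and enzymatic digestion, if we use it, could trim some surface tag. Either might dim the signal. To erase the difference, though, they would have to remove nearly all detectable tag from nearly all cells, including those that never touched tumor. Even a fall from, say, 80% positive to 20% would leave us well above a mock background of a percent or two.

The wound will also contribute debris, dead cells and mouse myeloid cells that bind antibody nonspecifically. Gating on live human T cells excludes most of this, and the mock arm shares the surgery, donor and electroporation, so it measures what remains. Because the tag is read within that gate, uneven recovery between mice should mainly affect precision. With six per arm, complete separation gives a two-sided rank test probability of about 0.002, and losing one sample from each arm would still leave it below 0.01.

Yes, I am fairly confident that the arms will separate clearly. Six mice per arm, repeated with a second donor, is enough for this detection question, and we should order them and go ahead as planned.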